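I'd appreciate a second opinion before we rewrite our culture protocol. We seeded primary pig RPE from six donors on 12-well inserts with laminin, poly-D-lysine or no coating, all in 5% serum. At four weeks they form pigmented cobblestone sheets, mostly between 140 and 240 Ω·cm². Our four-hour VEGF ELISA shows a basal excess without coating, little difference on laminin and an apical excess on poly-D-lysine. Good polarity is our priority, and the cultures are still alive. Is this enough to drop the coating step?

No, because that pattern can appear even when all three groups are correctly polarized. Short VEGF collections can understate polarity on coated inserts. Trapping by the coating and slow apical clearance are possible reasons, though neither is confirmed. Base the decision on how strongly bestrophin-1 (BEST1) is concentrated basolaterally.

1. Give the membranes 30 minutes in 4% paraformaldehyde, and set a piece aside for ZO-1 and actin.
2. Cryoprotect the remainder in 10% and then 20% sucrose, for 30 minutes apiece, followed by 30% overnight at 4 °C.
3. Embed, cut 10 µm frozen cross-sections, label BEST1 and nuclei, and photograph at about 63×.
4. Using summed fluorescence and signal area, compute (basolateral intensity/area) ÷ (apical intensity/area). Properly polarized cells score above one.
5. Order the surfaces by their average over your six donors. When donor scatter covers the differences, let resistance, morphology and culture success decide.

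Your chosen surface should also give unbroken junctions, actin rings and few mesenchymal cells. You can report volume-corrected, 24-hour VEGF from spare inserts alongside, but it should not overturn the BEST1 ranking.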